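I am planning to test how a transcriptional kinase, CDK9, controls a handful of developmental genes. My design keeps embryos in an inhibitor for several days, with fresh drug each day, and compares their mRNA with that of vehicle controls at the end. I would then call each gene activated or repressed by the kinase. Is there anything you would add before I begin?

Add a collection within the first few hours, because the endpoint alone can invert your calls. In zebrafish, replenishing flavopiridol need not stop polymerase II Ser2 phosphorylation from returning by four days of age, when Cdk9 is raised and initially reduced gata4 can exceed control. Human cancer cells on other CDK inhibitors can even restore a transcript within a day without restoring phosphorylation.

Take RNA and protein from both groups early, at intervals and at the end. Blot for phospho-Ser2, CDK9, a loading control and, ideally, total polymerase II. Express normalised phospho-Ser2 as a fraction of the same-age control. Movement back towards one suggests adaptation, for which increasing CDK9 is only secondary evidence.

Make each call from the first samples in which that fraction is clearly reduced, and regard later reversals as possible rebound. Lasting malformations do not demonstrate lasting inhibition. Follow up genetically, verifying how much protein disappears.

Little is known about how widely these timings apply, so let your own series establish them.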